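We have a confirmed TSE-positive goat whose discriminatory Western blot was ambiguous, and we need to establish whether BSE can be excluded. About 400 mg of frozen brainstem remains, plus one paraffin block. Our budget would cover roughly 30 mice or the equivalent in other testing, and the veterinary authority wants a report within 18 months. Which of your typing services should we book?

I don't offer testing myself, but I would book a bioassay in three transgenic mouse lines through your national TSE reference laboratory, preceded by cheaper tests that might make it unnecessary. Agree with the authority first what evidence it will accept.

1. Send the block for discriminatory immunohistochemistry, and allow about 100 mg of brainstem for secondary molecular testing and PRNP genotyping. Add PMCA for BSE if it is offered. Ask specifically about CH1641-like scrapie, which mimics BSE on blots.
2. If BSE is not excluded within six weeks, use one homogenate from about 100 mg to inoculate roughly eight mice each with bovine PrP (Tg110), ovine VRQ PrP (tg338) and ovine ARQ PrP (tgShpIX or tg501). The remaining budget goes towards step 1. Choose a laboratory with existing goat BSE and scrapie data in those exact lines, so you needn't fund control groups.
3. Keep the remaining 200 mg at −80 °C for repeats.

Suspect BSE if transmission is less efficient (fewer positives, longer survival) in VRQ mice than in both other lines. Have every positive brain blotted separately, since BSE can give a scrapie-like 21 kDa band in some recipients and scrapie can give 19 kDa. In bovine PrP mice, a mostly diglycosylated 19 kDa pattern favours BSE.

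Exclude BSE only if transmission, blots and brain pathology all support scrapie. The transmission pattern is not fully validated, and low titre or mixed infection could mislead, so conflicting results or poor transmission throughout are inconclusive. If the money only covers one line, choose the bovine one, where BSE usually causes disease within about a year, and expect a less certain call.

Reserve the mice now and agree that the 18-month report may be interim, since slow VRQ transmission, a low titre or second passage could overrun it. Conventional mouse panels are too slow for your deadline.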